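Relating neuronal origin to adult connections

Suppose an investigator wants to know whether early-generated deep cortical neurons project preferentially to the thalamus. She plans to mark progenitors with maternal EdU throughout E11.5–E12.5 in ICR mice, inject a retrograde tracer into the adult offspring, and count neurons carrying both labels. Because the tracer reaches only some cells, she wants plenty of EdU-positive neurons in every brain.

The tracing depends above all on obtaining adults. Dosing every four hours promises more labeled cells, yet at this stage nearly all pups may be stillborn or abandoned, even though the same regimen spares over half when given a day earlier. She should instead give 15 mg/kg intraperitoneally four times at six-hour intervals, which yields viable pups and roughly fivefold more labeling than one injection. Exact survival is uncertain, so she should rear pilot litters before booking surgeries and use fewer, wider-spaced injections if losses are heavy. Coverage is measured once survival is secure.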